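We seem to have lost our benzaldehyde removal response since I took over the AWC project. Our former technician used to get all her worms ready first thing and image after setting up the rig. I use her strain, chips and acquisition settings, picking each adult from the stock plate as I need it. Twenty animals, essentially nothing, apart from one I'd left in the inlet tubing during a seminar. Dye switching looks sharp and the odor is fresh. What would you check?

I'd check time off food first. Your technician's worms probably sat without bacteria while she set up, whereas yours come straight from the lawn, and your one responder spent a seminar fasting. Freshly fed adults can show no detectable AWC response when a brief benzaldehyde pulse ends, so that fits well. It is only one animal, though, and fasting may not be needed in every lab, so test it directly.

Rinse a batch of young adults and leave them on an unseeded plate, trying about an hour first. Alternate them with freshly picked worms, at least ten of each, using the same chip and odor. If the response returns, fix that interval in the protocol, counting time in the chip, and stagger batches so that afternoon worms aren't much hungrier than morning ones. If you can reach her, ask where her worms waited, for how long, and whether the buffer contained paralytic.

If fasting alone fails, the seminar worm may have benefited from getting used to the buffer or recovering from handling. Hold the worms in imaging buffer instead, then give them five to ten minutes in the chip under flow before recording.

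Should both groups stay flat, replace the buffer reservoir and tubing, since residual benzaldehyde can blunt the removal response despite sharp dye switching. Then try five minutes of isoamyl alcohol at 10⁻⁴ on fasted worms as a positive control, and thaw a fresh stock if that fails too.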